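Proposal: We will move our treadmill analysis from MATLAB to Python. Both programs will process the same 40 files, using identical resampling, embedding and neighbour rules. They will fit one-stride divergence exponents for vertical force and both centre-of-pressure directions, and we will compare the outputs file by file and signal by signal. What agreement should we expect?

Review: One duration serves three signals here, and a common cutoff can catch fast and slow processes at different stages. That probably will happen. Vertical divergence bends at about 0.5–0.75 stride, mediolateral at 1.5–2, and anteroposterior later, so the fit takes in plateau for one and an unfinished rise for the others.

To mislead you, however, that mismatch would have to differ between the things compared. You are comparing two calculations on the same curve, and whatever the window includes, it includes in both.

Expect agreement to within numerical rounding. Keep the one-stride fits, subtract each pair of outputs, and investigate any larger discrepancy as a difference in implementation.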